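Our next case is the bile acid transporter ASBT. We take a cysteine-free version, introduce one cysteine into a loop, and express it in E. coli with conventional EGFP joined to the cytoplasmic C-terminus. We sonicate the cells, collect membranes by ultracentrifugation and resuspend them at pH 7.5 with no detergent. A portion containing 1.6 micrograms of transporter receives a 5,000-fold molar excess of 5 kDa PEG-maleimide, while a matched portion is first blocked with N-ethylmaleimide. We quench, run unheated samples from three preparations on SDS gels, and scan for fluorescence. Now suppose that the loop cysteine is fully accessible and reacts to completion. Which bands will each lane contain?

I start with what makes a PEG shift easy to read: the method assumes a protein whose only reactive thiol is the one deliberately introduced. This fusion isn't strictly such a protein, because conventional EGFP has two cysteines, at positions 48 and 70, and breaking the cells exposes the tag to the reagent. If they reacted, I would see additional steps above the singly modified band.

How likely is that? The transporter amounts to roughly 25 picomoles of fusion, so the reagent is about 130 nanomoles, or a few millimolar in a typical small reaction. That is plenty for an exposed thiol, but Cys70 is buried inside the barrel and Cys48 is largely shielded. With no detergent or heating during labelling, the barrel stays folded, and a bulky PEG should have little access. Quenching before adding SDS prevents later reaction. Lysines react far more slowly at pH 7.5, so I expect at most a faint extra band. The cysteine-free parent would confirm this, whereas NEM blocking alone cannot identify which thiol reacted.

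I also wonder about sealed vesicles, since sonication can leave some loops facing a lumen that PEG cannot enter. That could leave unshifted protein in practice, but the premise of full accessibility and complete reaction excludes it here. Other membrane proteins will be PEGylated too, but they won't appear in the EGFP scan.

I therefore expect one main fluorescent band in each lane. The NEM-blocked lane will contain unshifted fusion, nominally around 60 to 65 kDa but probably running faster because the EGFP remains folded. The PEG-only lane will contain a single slower band carrying one PEG, with essentially nothing left at the original position and no substantial ladder. The apparent shift will probably exceed 5 kDa, at roughly 10 to 20 kDa, because PEG migrates anomalously.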